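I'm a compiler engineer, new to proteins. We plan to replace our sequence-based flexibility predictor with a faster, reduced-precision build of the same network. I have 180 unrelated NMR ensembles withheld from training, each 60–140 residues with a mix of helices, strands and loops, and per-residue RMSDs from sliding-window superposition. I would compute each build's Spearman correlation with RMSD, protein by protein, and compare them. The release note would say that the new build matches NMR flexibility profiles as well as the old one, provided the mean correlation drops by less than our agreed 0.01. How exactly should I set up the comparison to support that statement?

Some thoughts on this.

The claim is relative, so the main issue is whether anything could hide a real difference between builds. NMR ensemble spread reflects sparse experimental restraints as well as motion, but both builds face the same reference, and the note claims only agreement with those profiles. Sliding-window superposition limits the distortion from a moving tail or domain making otherwise rigid residues appear mobile. Training leakage and family redundancy are addressed by using withheld, unrelated proteins.

Neighbouring residues move together, so they are not independent observations, but treating each protein as one observation handles that. Mixed secondary structure over 60 to 140 residues should provide enough variation to rank. Reduced precision could turn nearby predictions into ties, but any resulting change is part of what should be measured, and Spearman correlation with average ranks accommodates it. None of these concerns undermines the design.

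Run the old build and the actual release build on identical inputs with production settings. Fix the RMSD window and residue mapping beforehand, and score exactly the same residues for both. For each protein, subtract the old correlation from the new one, then average the 180 differences. Resample those differences with replacement 10,000 times and take the 2.5th and 97.5th percentiles of the resampled means. This is a paired non-inferiority comparison, which passes if the lower limit is above minus 0.01.

The sample is very likely large enough, because two builds of one network should track each other closely. For illustration, a standard deviation of 0.02 among the differences would give an interval of about plus or minus 0.003.

Proceed as planned. If the lower limit clears the margin, the release statement is supported, and it can quote both mean correlations, their difference with its interval, and the 0.01 tolerance.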